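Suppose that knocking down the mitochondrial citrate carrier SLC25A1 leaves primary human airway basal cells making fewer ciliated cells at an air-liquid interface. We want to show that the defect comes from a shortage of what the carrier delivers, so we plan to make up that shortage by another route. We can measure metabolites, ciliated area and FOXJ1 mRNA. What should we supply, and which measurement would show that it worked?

A hasty analysis would see acetyl-CoA rise with ACSS2 and acetate and declare a rescue. In these knockdown cells, that treatment reduces ciliated differentiation further, even though ACSS2 raises total acetyl-CoA in basal cells.

Consider where the measurement comes from. SLC25A1 exports citrate, ACLY converts it to acetyl-CoA, and ciliated differentiation requires both steps. An extract sums all acetyl-CoA, whatever its source or location, so it cannot show that this route is working again. The two enzymes may feed different pools, although that is unproven.

The knockdown removes a supply of cytosolic citrate and leaves ACLY in place, so citrate is the thing to replace. Basal cells barely express its plasma membrane transporter, SLC13A5, so that must be provided too. The steps follow from this.

1. Express SLC13A5 in the knockdown cells.
2. Add citrate to the medium, keeping some cultures without it.
3. Confirm that intracellular citrate rises.
4. Measure ciliated area and FOXJ1 mRNA at about three weeks.

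Expect partial recovery with transporter plus citrate and none with transporter alone. Decide rescue on those two differentiation measurements.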